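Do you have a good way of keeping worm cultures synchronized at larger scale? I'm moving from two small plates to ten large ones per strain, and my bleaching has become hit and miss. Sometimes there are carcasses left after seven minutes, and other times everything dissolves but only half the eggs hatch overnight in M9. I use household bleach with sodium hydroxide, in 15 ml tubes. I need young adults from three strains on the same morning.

Your likeliest problem is too many worms per tube, with variable bleach strength second. Crowded tubes dissolve slowly, so early released eggs get damaged while you wait. Keep to about 0.2 ml of packed, well-washed gravid adults per 15 ml tube, and use plain, unthickened bleach opened within the last month or so.

Bring the worms to 3.5 ml with water, then add a fresh mix of 1 ml bleach (5 to 6%) and 0.5 ml 5 M NaOH. Shake hard and check every minute. Stop when most adults have broken open, usually at four to six minutes, because digestion continues during the spin. Fill with M9, spin at 1,000 g for one minute and wash three times.

Hatch overnight at 20°C in a gently shaken flask, at no more than about five eggs per microliter. If a dilute sample hatches much better than the main batch, blame aeration. If both do badly, shorten the bleaching.

Plate about 2,000 L1s per well-seeded 10 cm plate and expect young adults in roughly 50 to 55 hours at 20°C. Time each strain once beforehand, then stagger plating to suit, since arrested L1s will wait a day. For insurance, plate two batches of each strain four hours apart and take whichever is at the right stage that morning.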